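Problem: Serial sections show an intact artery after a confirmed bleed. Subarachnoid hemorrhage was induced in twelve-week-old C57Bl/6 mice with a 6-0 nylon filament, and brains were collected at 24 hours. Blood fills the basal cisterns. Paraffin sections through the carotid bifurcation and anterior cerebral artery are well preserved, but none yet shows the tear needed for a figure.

The tear probably lies upstream of your block. In C57Bl/6 mice, the internal carotid bends sharply just after entering the skull, and the filament usually appears to exit there. Collect the whole intracranial artery, cutting flush with the carotid canal under direct vision, and section from that end. Keep the bifurcation and both branch stumps, because the site varies between animals and probably with strain or filament size. The evidence is limited, so check your setup by leaving the filament in freshly euthanized mice and tracing its exit.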